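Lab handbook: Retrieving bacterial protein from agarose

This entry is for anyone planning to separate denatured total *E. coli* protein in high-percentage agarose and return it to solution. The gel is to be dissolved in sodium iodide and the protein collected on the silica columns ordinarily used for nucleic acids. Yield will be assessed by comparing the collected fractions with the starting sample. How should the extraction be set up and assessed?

A yield figure reflects two events, binding and release. Without reductant, little protein escapes in the flow-through, yet little is recovered, probably because it binds and then fails to elute. An empty flow-through is therefore no proof of success.

1. Reserve some input, and aim for 5–200 µg per column, the range over which the expected yield applies.
2. To each volume of gel, add 10 volumes of 7.5 M NaI and 4 volumes of 3.75 M NaCl. The resulting 5 M NaI and 1 M NaCl promote binding. Keep final agarose at or below 0.8%, as yield falls above that.
3. **Include 1% (v/v) β-mercaptoethanol or 1% DTT, and then heat until dissolved.** This is the key addition, and it substantially raises recovery. Later addition should not be assumed equivalent.
4. Load the column and save the flow-through, which reveals any binding loss.
5. Rinse with absolute ethanol and save the rinse. Water or 70% ethanol can remove protein.
6. Elute with 0.1% SDS in 20 mM Tris-HCl, pH 8.0. Water or Tris alone releases protein poorly after ethanol.
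7. Boil the spent membrane in reducing SDS sample buffer, and run this extract and all other fractions against the input. Protein in the extract shows incomplete elution, although its absence does not rule that out.
8. Assess individual bands. The full procedure should give around 70–85%, but small proteins are incompletely rescued. Binding below pH 5 helps them modestly.
9. Before changing the order of addition, split a sample among no reductant, reductant before melting, reductant after cooling, and reductant in the eluent only. Use SDS elution throughout so that only the reductant treatment differs.

If protein appears in the flow-through, increase NaI or NaCl. If flow-through, rinse and eluate are all weak, repeat with reductant in the dissolving buffer before adjusting the salts.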